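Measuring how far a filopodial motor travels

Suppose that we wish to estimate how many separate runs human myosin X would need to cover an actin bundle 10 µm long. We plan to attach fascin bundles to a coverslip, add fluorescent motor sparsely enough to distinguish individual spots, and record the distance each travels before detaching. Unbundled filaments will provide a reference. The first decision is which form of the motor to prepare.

The full-length protein is the proper first choice. It is made with an N-terminal monomeric mWasabi tag by baculovirus co-expression with calmodulin and stored at about 10 µM. Immediately before loading, it is diluted to 7 nM in motility buffer containing 50 mM KCl, 0.5 µM calmodulin and 1 mM ATP at pH 7.0. Movies are collected by TIRF at 30 °C.

Under these conditions the motor walks without added cargo, lipid or a zipper. Mean run length is about 2 µm on bundles and slightly below 1 µm on single filaments, so our bundle represents roughly five runs.

An equilibrium calculation would have discouraged the experiment. The isolated coiled-coil dimerizes with a Kd of about 0.6 µM, suggesting that some 98% of molecules are unpaired at 7 nM, and the motor also autoinhibits. Neither fact tells us how many runs a movie will contain. The proportion of molecules that move remains unsettled, but the runs are numerous enough to measure. We therefore prepare the intact motor before considering an engineered dimer.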